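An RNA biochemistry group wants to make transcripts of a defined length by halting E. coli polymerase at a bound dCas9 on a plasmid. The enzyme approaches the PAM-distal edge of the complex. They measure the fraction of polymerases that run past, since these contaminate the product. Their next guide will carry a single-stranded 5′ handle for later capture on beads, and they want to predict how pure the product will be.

Each overlong transcript from an occupied template requires eviction of dCas9. Polymerase achieves this by rezipping the bubble, peeling the guide off from its 5′ end. Whatever eases peeling therefore raises read-through, and an unpaired handle probably gives it a start. So expect lower purity, even with saturated binding. Conversely, pairing across the bubble resists rezipping. Replace the handle with a six- or seven-nucleotide inverted repeat complementary to the displaced DNA strand. Evidence on tails is thin, so measure plain, handled and bridging guides side by side.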